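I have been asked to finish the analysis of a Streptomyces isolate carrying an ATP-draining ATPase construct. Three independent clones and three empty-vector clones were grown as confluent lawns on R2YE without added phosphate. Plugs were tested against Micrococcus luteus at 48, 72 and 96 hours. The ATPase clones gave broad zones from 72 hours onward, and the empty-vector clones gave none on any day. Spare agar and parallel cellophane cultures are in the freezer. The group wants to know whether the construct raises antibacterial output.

My first question is whether the lawns could have distorted this. Crowding can turn on antibiotic production, probably because the nutrients run out early. When that happens, the control makes large zones of its own, and a construct that mimics starvation seems to add nothing. The remedy is to compare the strains at about 10³ spores per plate.

These controls, however, gave no zone on any day. There is no background activity hiding the effect, so I have no reason to replate sparsely. I can read the lawns as usual.

1. I will check the plate records to confirm that both strains grew well, that agar volumes matched and that the indicator grew evenly.
2. I will measure each zone in two directions and average the plugs within each clone. The clones are my independent replicates, and I will compare them at matching times.
3. I will dry and weigh the mycelium from the cellophane. An ATP drain can increase growth, so some of the extra activity could come from extra biomass.
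4. I will extract mycelium and agar from both strains and run them on the same LC-MS instrument. A missing zone only means that activity is below what this indicator detects.
5. I will repeat the assay with fresh spore stocks at the same inoculum. Laboratories have had mixed results with density effects, so I will check that the control stays quiet in the repeat too.

I will not calculate a fold change from these zones, because the control has no diameter to put into a calibration. Any ratio will have to come from the chemical analysis.

If the repeat agrees, I will report that the construct increases antibacterial activity under these conditions, with the dry weights alongside to show how much growth might contribute.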